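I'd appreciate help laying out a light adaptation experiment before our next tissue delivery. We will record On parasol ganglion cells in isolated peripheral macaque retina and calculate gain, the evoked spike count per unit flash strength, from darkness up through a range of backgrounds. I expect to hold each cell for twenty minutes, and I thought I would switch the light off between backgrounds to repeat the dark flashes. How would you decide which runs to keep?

Each gain you record reflects the present background, the recording's condition and, sometimes, earlier illumination. In your macaque On parasol preparation, darkness gives slightly less than peak gain, and some of that deficit disappears after a background. Your repeated dark readings could therefore rise in a stable cell.

Make your periodic returns to about 0.05 photoisomerizations per rod per second, where gain repeats well. Subtract preflash firing before dividing by flash strength.

Because you also want dark gain, and the exposure needed to alter it is uncertain, test your own schedule. In fresh tissue, measure dark responses at two or three fixed strengths, leave the light off for twenty minutes, and repeat. Follow with the dim reference, your series, the reference and darkness.

If all repeats agree within trial variability, your original plan is adequate. If only the dark reading after light differs, start by trying all dark trials up front and normalizing to them. If the reference or the second dark reading differs, pause and remeasure, and keep that run only if the difference clears.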